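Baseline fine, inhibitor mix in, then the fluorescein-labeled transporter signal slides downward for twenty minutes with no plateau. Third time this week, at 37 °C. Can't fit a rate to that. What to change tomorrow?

Drop to 25 °C and run a matched vehicle control. My best bet is that the protein is slowly unfolding or aggregating at 37 °C after the addition, though slow binding could look the same.

Work through these in order:

1. Add the mix without inhibitor. If the slide persists, reduce the solvent or other carrier components. Spin the finished inhibitor sample too: loss of previously soluble protein indicates aggregation, which cooling, 10% glycerol or added lipid should help.
2. Add the full mix to free fluorescein and measure pH before and after. Fluorescein dims with acid, so if pH falls, adjust the mix and use 50 to 100 mM buffer. Dimming at constant pH suggests direct interference.
3. Try threefold more inhibitor at matched pH. A faster approach to a stable endpoint supports slow binding, so use more or record longer. If it's a metal fluoride, keep the aluminum or beryllium near 50 to 100 µM to limit acidification and precipitation.
4. Close the shutter for five minutes mid-slide. If the decline pauses, narrow the excitation slit and read intermittently, though your flat baseline makes bleaching less likely.

If it still won't plateau, compare vehicle-subtracted initial slopes across concentrations, and check them against the onset of inhibition in unlabeled protein before treating them as binding rates.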